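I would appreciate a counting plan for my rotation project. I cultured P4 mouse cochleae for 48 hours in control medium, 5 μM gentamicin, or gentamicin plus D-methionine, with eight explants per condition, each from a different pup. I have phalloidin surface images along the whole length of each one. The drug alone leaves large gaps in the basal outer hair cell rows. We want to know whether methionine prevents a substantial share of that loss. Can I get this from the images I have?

Yes, you can count the bundles in those images. Surface counts become misleading when a drug leaves bundles behind without their cell bodies, which is why cisplatin experiments need a body marker such as myosin VIIa. You used gentamicin, and at your dose and exposure such remnants are too uncommon to affect a question about substantial rescue.

1. Have a colleague rename the files so that you cannot tell the conditions apart.
2. Trace the length of each explant and mark a 220 μm segment 20% of the way from the base, with another 20% of the way from the apex. Place them by measurement so that the visible damage does not guide your choice.
3. Decide beforehand how to handle folds, dissection tears and poor focus, and make any exclusions while you are still blinded.
4. Count the bundles in the three outer hair cell rows. Include those touching the starting boundary and omit those touching the far one. Ask a second person to repeat a subset.
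5. For each condition and region, calculate percent survival as 100 × mean bundle count / mean control bundle count.
6. Keep the basal and apical results apart. Gentamicin can spare the mid-apical region, so pooling could dilute both the injury and any rescue. This is the choice most likely to affect your answer.
7. Compare basal counts between gentamicin alone and the combination, using each explant as one observation. Welch's t test is suitable if the counts are not strongly skewed. Plot all the points and give the difference with its confidence interval.
8. Calculate the share of loss prevented as (combination mean − gentamicin mean) / (control mean − gentamicin mean).

In your write-up, say that survival was estimated from phalloidin-stained bundles at 48 hours. The result describes cells present at fixation, and it leaves their function and longer-term fate open.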